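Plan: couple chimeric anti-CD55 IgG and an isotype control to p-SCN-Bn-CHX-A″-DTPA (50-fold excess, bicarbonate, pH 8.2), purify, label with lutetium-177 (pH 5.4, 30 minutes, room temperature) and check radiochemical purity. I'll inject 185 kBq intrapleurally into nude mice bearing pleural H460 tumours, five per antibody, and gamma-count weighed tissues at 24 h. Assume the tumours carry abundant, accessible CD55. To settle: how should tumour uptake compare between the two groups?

My first question is whether the antibody will still bind after labelling, since radiochemical purity won't tell me that. The isothiocyanate reacts with lysines, and a 50-fold excess sounds heavy, but coupling at pH 8.2 is inefficient and typically leaves roughly a few chelators per IgG, spread among dozens of lysines. Thirty minutes at pH 5.4 and room temperature is also gentle. To erase the difference, most molecules would have to lose binding at both arms, which is unlikely without an unusually reactive, essential lysine. A cell-binding assay would confirm this, but I see no reason to expect failure.

I also wonder about nonspecific retention, because intrapleural injection bathes the tumours in either antibody. That will give the isotype some uptake, but by 24 hours much of the unbound IgG should have drained through the lymphatics. Bound anti-CD55 should remain, as should lutetium from any internalised antibody, and the small protein dose likely at 185 kBq shouldn't saturate abundant antigen.

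I therefore expect clearly higher tumour uptake, as percentage of injected dose per gram, with anti-CD55 than with the isotype, plausibly severalfold as a rough estimate, along with higher tumour-to-blood ratios. The plan is sound for that comparison.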